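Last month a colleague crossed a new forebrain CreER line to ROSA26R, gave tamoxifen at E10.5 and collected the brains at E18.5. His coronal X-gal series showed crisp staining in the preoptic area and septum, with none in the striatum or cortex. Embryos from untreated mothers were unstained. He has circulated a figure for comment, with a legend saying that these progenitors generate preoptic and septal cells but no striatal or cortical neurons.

The positive findings stand, but the legend's last clause goes beyond the data. A neuron turns blue only if recombination occurred in its lineage and it still expresses lacZ.

The single pulse is my main concern. ROSA26R can label the great majority of adult striatal projection neurons with an appropriate driver, so suspect the induction first. Tamoxifen marks cells roughly 12 to 48 hours after dosing, and neurons that had already left the domain could escape. He should confirm strong recombination in the progenitors and compare pulses at E8.5, E9.5 and E10.5.

If the gaps persist and he wants to claim absence, he should breed the driver separately to Tau-lox-STOP-lox-mGFP-IRES-nLacZ, matching dose, age and section levels. That reporter omits progenitors, but neurons seen only with it would point to a ROSA26R false negative. Such unexplained misses appear to occur in Fgf8-CreER and Fgf17-CreER lineages, even before birth. The evidence is qualitative and other labs' experience differs, so he must check his own line.

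Meanwhile, the legend should read, "No striatal or cortical contribution was detected with this driver, pulse and reporter."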